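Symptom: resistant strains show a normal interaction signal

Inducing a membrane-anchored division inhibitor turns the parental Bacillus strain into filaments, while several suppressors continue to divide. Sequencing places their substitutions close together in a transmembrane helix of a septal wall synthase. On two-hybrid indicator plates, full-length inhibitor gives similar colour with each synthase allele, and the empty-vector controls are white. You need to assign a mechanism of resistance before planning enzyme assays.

Possible cause: The inhibitor may no longer be recruited to the septum. Full-length two-hybrid colour can stay the same despite an almost complete loss of recruitment, making the target look hyperactive or tolerant. Steps 1 and 3 matter most.

1. Image the inhibitor in the mutants. Install each substitution at the native locus so that no wild-type synthase remains to recruit it. Using an independent division marker, divide the number of rings containing fluorescent inhibitor by the total number of marked rings. Diffuse inhibitor beside intact rings indicates failed recruitment, provided a blot shows similar amounts of intact fusion. If it is rapidly degraded, delete the responsible protease in every strain compared.

2. Locate the targeting segment. Make truncations and swap domains with a protein of similar topology. Score localization and growth inhibition separately, and choose by localization. A membrane segment that reaches septa faintly and inhibits nothing can be a suitable probe. If no stable segment localizes alone, omit the segment assays.

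3. Repeat the two-hybrid assay with that segment against wild-type and resistant synthases. Spot the full-length inhibitor alongside it.

4. Co-immunoprecipitate the segment with the synthase from Bacillus. Express recovery relative to wild type across biological replicates. Split fluorescent protein complementation can also show where they meet.

5. Check specificity. Depleting the synthase should delocalize the inhibitor, whereas depleting another complex member should not. Inhibitor substitutions at the proposed interface should remove both localization and inhibition. Predicted structures are only supporting evidence.

6. Measure cell length without inhibitor, since hyperactive division mutants tend to be short.

Interpretation: Report impaired recruitment when localization is lost, segment binding falls and length is normal. Investigate activation or tolerance if recruitment persists or cells are short.

Limits: The evidence for this problem is narrow and largely qualitative. Neither its cause nor its frequency is established, so let your own images decide.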